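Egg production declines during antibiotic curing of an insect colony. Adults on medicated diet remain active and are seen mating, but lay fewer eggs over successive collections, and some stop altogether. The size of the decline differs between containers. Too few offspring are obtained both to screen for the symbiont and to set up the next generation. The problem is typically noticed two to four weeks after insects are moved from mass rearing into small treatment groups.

The likeliest cause is the medicated diet, through toxicity or reduced feeding, but the move into small groups can produce the same decline. Activity and mating are little reassurance, because stressed females give up egg production long before they look ill.

- The dose may be toxic or unpalatable. Try a half and a quarter of the concentration, or alternate a few days of treatment with plain diet. Mix the drug thoroughly into cooled food, since uneven dosing could explain the container differences.
- Small containers may provide poor conditions. Food and laying sites dry faster, so replace them every two or three days, match the colony's humidity and rotate shelf positions.
- The drug may be removing microbes needed for nutrition or egg formation. Yeast or B vitamins can help with a nutritional loss, as can a more selective antibiotic.
- The females may simply be ageing, which continuous recruitment hides in mass rearing. Start with young adults of equal age and count eggs per living female per day.

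To separate these, set up at least four containers each of plain, full-dose and half-dose diet, with matched ages, group sizes and sex ratios. A similar decline on plain diet points to housing or age. If only treated groups decline, check food intake or droppings for signs of avoidance. For a quicker clue, move some affected females to plain diet now. Recovery within a week or two suggests toxicity or underfeeding, while recovery only with supplements suggests loss of nutritional symbionts.

For the next attempt, double the number of parents and collect offspring before the usual decline, labelling them by mother and date. Let those offspring breed before screening them, so the same insects serve both purposes. Keep an untreated backup, and insert a drug-free generation whenever numbers fall. If cured females stay sterile while infected, treated siblings recover, the symbiont may be essential, and partial depletion is the realistic goal.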